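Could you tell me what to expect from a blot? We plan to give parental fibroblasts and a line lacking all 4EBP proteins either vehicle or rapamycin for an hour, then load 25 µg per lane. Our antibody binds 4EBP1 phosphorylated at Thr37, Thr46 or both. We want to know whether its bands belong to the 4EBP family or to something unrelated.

Your signal adds together several forms of a protein, and a sum can stay put when one contribution grows as another shrinks. Rapamycin can do this to 4EBP1, lowering the doubly phosphorylated form while raising the single. To measure inhibition, you would capture the digested peptide with that antibody and quantify each form by mass against an isotope-labelled partner.

But you are asking whose bands these are. However the phosphates are redistributed in parental cells, the knockout has no form to contribute. Run the ordinary Western. Expect genuine bands to appear in the parental vehicle lane and be missing from both knockout lanes.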